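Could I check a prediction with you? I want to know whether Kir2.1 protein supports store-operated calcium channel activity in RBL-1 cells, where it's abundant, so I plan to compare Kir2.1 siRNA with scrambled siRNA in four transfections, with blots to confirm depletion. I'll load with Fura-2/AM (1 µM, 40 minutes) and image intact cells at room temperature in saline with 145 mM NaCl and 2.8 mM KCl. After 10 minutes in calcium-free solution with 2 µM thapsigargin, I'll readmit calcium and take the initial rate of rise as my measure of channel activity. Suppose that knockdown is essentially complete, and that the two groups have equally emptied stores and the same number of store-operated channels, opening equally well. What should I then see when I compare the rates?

The initial Fura-2 rise reflects calcium influx, which depends on channel number, open probability and the current through each open channel. The first two are equal by assumption. The third is equal only if both groups have the same membrane potential, and nothing in this intact-cell protocol fixes it.

Kir2.1 provides the dominant resting potassium conductance in RBL-1 cells. With 2.8 mM external potassium, the potassium equilibrium potential is near −100 mV, and control cells should sit at roughly −70 to −90 mV. Complete knockdown removes both that influence and the outward current that offsets calcium entry. These cells should start depolarised, probably by tens of millivolts, and depolarise further on calcium readmission. Because store-operated current is inwardly rectifying, a shift from −80 to −20 mV would, as a rough estimate, cut influx by half or more.

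Other conductances could preserve the voltage, but they would have to replace the main one almost fully. Calcium-activated potassium channels, if present, would contribute little at the start of readmission, when cytosolic calcium is low. Scrambled siRNA controls for transfection, but cannot cancel a voltage change caused by the knockdown itself.

The knockdown cells should therefore show a clearly slower rise despite identical channel activity, which could be misread as Kir2.1 supporting the channels directly. The decisive comparison is store-operated current under whole-cell voltage clamp, where the groups should match. Alternatively, imaging both in high-potassium saline, with extra calcium if needed to recover signal, should bring their voltages and rates together.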